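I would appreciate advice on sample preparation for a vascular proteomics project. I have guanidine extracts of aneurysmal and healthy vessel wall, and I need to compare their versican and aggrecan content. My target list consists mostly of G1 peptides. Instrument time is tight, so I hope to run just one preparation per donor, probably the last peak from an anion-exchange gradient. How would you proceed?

Enriching first is customary, but it discards much of what your peptides measure. The last peak collects glycosaminoglycan-bearing molecules, whereas aneurysmal wall holds plenty of cleaved G1 without those chains. Proteoglycans as a group become only around three times more prominent, and G1 usually ends up weaker than it started. Healthy wall may have less cleavage and lose less, which would distort your comparison.

Make the unfractionated extract your one preparation, and describe the measurement as total extractable G1.

Because the supporting evidence is slim, spend a few injections checking both groups. Reserve some extract, fractionate the remainder, and deglycosylate and trypsinise both identically. At equal peptide loads, plot log2(late peak/extract) in 50-residue bins along each protein. In aneurysms, expect a dip over G1 and possibly a rise over G3, even if whole-protein values barely move. Confirm by immunoblot that the G1 fragment versikine elutes early and large versican late.

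Add the late peak to the main series only if you need chain-bearing forms, and then report G1 and G3 separately.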